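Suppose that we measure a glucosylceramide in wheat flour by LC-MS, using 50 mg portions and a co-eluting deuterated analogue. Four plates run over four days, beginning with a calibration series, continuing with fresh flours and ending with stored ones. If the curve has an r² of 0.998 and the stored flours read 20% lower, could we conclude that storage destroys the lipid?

Each result is a ratio to a reference, and the two groups are measured under different circumstances. Division corrects only those changes that affect both signals proportionally. Anything else passes into the answer. Virologists meet this when they score entry into cells against a supposedly universal viral coat protein: it fails in some cell lines, probably because its own route is blocked, and their scores are inflated.

Here the reference is the deuterated analogue, and the circumstance is the day of injection. If the lipid's relative response falls by a fifth, unchanged flour will appear to have lost a fifth. The opening r² cannot reveal this. Such drift occurs in sphingolipid assays, for unknown reasons, although in flour it remains a suspicion to test.

We therefore cannot yet blame storage, because even a lipid's own labelled standard does not guarantee a steady calibration slope. Remeasure fresh and stored flours in interleaved replicates beside a fresh curve, where a real loss should persist. For a full run, randomise the flours, give every plate a calibration series and about six pooled quality controls, and quantify against the nearest acceptable curve. Then plot slopes and control concentrations against injection time, checking that the corrected controls stay level.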